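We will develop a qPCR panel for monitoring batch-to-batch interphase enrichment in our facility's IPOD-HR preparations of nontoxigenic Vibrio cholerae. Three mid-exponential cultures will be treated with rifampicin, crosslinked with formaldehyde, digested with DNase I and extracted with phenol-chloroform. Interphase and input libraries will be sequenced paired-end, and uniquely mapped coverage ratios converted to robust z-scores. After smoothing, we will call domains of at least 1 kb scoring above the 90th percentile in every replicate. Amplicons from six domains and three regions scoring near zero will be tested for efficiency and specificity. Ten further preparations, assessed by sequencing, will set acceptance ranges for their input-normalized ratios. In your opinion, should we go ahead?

What your panel needs to detect is how well protein-bound DNA is retained at the interphase while free DNA leaves in the aqueous layer. Aqueous carryover would raise the background regions relative to the domains, and weak crosslinking should reduce domain recovery. Your two classes of amplicon respond to those failures. Regions scoring near zero represent typical coverage and need not be protein-free, which makes them useful, measurable references.

Rifampicin leaves RNA polymerase at promoters, so some recovered DNA will reflect polymerase binding. That would matter if you were assigning domains to particular nucleoid proteins, but polymerase-bound DNA is legitimate interphase material for monitoring extraction. The 1 kb minimum also favours extended occupancy over isolated promoter peaks. Copy number varies along and between the two chromosomes, but each locus is divided by its own input. Unique mapping excludes repetitive sequence, including parts of the superintegron, which costs little when you need only nine dependable sites.

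The most plausible mismatch arises after DNase digestion. Sequencing can count short fragments that qPCR misses because they do not span both primers, so the methods may give different enrichment values even with efficient primers. However, you do not need numerical agreement. Broad domains offer room to place amplicons, the paired-end data show which fragments survive, and your acceptance ranges will come from the panel's ratios in preparations assessed by sequencing. A consistent length bias is therefore built into the ranges, while a shift caused by unusual digestion is worth flagging.

Selecting the highest-scoring domains could exaggerate their enrichment, and z-scores do not preserve its absolute size. Neither should carry into the limits, because the scores only choose the sites, and ten separate preparations supply the working ratios.

I would go ahead as planned. I am fairly confident that the panel will track interphase enrichment for this strain under these growth conditions.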